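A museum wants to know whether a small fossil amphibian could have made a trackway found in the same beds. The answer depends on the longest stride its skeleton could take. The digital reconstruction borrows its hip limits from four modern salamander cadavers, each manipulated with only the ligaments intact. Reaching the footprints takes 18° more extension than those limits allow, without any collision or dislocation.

Calculate stride length with widened as well as measured limits before excluding this trackmaker. The reason follows from the sampling. Each recorded endpoint equals an individual's capacity minus whatever cautious handling left unexplored. Even with no shortfall, each of n + 1 individuals is equally likely to rank highest, so a newcomer exceeds four cadavers with probability 1/5. Shared shortfall raises that probability invisibly. Thus, if the specimens' endpoints differ by 18° or more, this excess cannot alone exclude the fossil. Judge the attribution by testing poses recorded from living, walking salamanders on its skeleton.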